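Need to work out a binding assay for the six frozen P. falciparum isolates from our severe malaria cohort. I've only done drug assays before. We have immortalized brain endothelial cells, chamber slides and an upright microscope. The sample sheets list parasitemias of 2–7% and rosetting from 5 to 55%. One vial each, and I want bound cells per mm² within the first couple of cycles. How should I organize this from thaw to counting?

I'd add each isolate as unpurified rings and count at its first pigmented trophozoite stage, keeping the second cycle as backup, since var expression shifts in culture. Rings reach the endothelium before rosettes form and get in the way. Results with this vary between labs, so check it against a one-hour trophozoite assay. Rehearse with a binding laboratory line first, then thaw one or two isolates at a time.

1. Seed endothelium on collagen- or fibronectin-coated slides two to three days before thawing, staggering slides because parasite timing varies. If testing activation, add 10 ng/mL TNF overnight.
2. Thaw by stepwise NaCl (12%, 1.6%, then 0.9%) and culture gassed with 10% human serum. Save rings in TRIzol if you want var typing.
3. Remeasure parasitemia. Avoid gelatin flotation, which loses rosetting parasites, magnetic enrichment, which makes them clump together, and heparin, which can block binding. Treat all six alike.
4. Within a few hours, resuspend some rings in heparin-free endothelial medium at a common parasitemia and hematocrit, say 2% and 1%.
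5. Add 500 µL (5 µL packed cells) per well of an eight-well slide, in duplicate or triplicate as yield allows. Include the laboratory line and uninfected cells. Incubate overnight at 37°C in 5% CO₂. Smear a spare well from about 18 hours to check growth, and continue until pigmented, around 24 to 36 hours.
6. When the flask reaches trophozoites, measure rosetting and load the comparison slide at the same density, in bicarbonate-free RPMI with HEPES and 0.5% BSA, pH 7.2. Incubate for an hour at 37°C, rocking gently every 15 minutes.
7. Remove the chambers and invert each slide on supports in warm bicarbonate-free RPMI for 30 minutes, so unbound cells fall away. Rinsing can strip these weakly bound cells.
8. Fix in 1% glutaraldehyde for 30 minutes and stain with 5% Giemsa for 15 to 20 minutes.
9. Count pigmented infected cells blind in at least ten predetermined fields of intact monolayer per well, more if patchy. Divide by the total area, calibrated with a stage micrometer. Include clustered cells but also score them separately, since some may be stuck to each other.

Report input parasitemia, rosetting, starting stage and cycle with each result. Keep the remainder growing and refreeze at the next ring stage, as these are your only vials.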